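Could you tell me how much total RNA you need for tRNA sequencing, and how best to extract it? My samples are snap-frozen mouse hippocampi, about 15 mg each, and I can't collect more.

Plan on 0.5 to 1 µg of total RNA per library, although some protocols work from about 100 ng and some providers ask for 2 µg or more. A 15 mg hippocampus should yield roughly 8 to 15 µg, so you shouldn't need to pool.

I would use TRIzol, practising first on spare brain tissue.

- Homogenise each frozen sample directly in 1 mL without letting it thaw. Spin at 12,000 g for 5 minutes at 4°C and transfer the supernatant, avoiding any fat.
- Add 200 µL chloroform, shake, spin for 15 minutes and collect the aqueous phase.
- Add 15 µg GlycoBlue and an equal volume of isopropanol. Leave at -20°C for at least an hour, then spin for 30 minutes.
- Wash with 80% ethanol, dry briefly and dissolve in 20 µL RNase-free water.
- Quantify by Qubit, check integrity on a Bioanalyzer or TapeStation, and store aliquots at -80°C.

If you prefer columns, use miRNeasy or mirVana with the total RNA protocol. Standard RNeasy loses most tRNA.

Decide beforehand whether you want charging levels. If so, keep everything cold and acidic, and dissolve in 10 mM sodium acetate at pH 4.5 to 5. Either way, extract in small batches with your groups mixed, and keep the leftover phases until the RNA passes QC.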